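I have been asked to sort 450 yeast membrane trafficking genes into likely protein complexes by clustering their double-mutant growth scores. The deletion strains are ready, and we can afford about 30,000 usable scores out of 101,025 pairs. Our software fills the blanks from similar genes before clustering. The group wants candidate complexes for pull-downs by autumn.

My clusters will rest mostly on imputed scores, and finding similar genes requires shared measured partners. Scattering at 30% coverage leaves only 450 × 0.3², about 40. With over half the map missing, I should instead cross 70 random genes against everything, giving all genes those partners in common. That costs 29,015 pairs, leaving 985 random outside pairs purely for testing predictions. Evidence for this advantage is mixed, so I will first mask a comparable dense map both ways at our coverage and compare recovery.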